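A hasty reader, seeing a mutant plant immune receptor still trigger cell death when overexpressed in tobacco leaves, would call the mutation harmless. Yet the same change can disable the signalling domain tested alone. Surplus protein possibly covers the defect, though the intact receptor may simply signal differently. The general warning is that an assay run with excess protein may not register having less activity.

Exercise.

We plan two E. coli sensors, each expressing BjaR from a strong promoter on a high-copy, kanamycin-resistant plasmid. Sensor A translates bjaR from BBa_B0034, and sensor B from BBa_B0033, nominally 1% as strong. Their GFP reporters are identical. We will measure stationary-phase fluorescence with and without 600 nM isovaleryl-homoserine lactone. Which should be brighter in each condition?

Solution. Both designs transcribe the regulator heavily, and where a protein is in great surplus, even a feebly active form can do the job. Ligand-free BjaR resembles the impaired receptor: with enough copies, it gives a response anyway. A will therefore be brighter without inducer, making BjaR look like a poor switch.

The induced result has to be known, since the analogy does not supply it. Expect B to be brighter, perhaps threefold. Excess BjaR depresses output, possibly by competing for resources, so cutting translation a hundredfold improves both ends of the response.

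B's first drawback is a higher half-maximal concentration, a few nanomolar instead of about one. With 600 nM available, start with B, and confirm by titration that your dose exceeds that value ten- to twentyfold.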